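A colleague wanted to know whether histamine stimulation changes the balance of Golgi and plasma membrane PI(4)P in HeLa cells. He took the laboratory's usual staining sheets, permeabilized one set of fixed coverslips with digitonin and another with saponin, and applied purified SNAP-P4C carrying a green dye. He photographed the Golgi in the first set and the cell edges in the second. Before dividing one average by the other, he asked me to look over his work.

Recombinant P4C can label plasma membrane, Golgi and endosomal PI(4)P within a single saponin-treated cell. His two sheets solve a problem of antibodies, and following them left his numerator and denominator in different cells under different conditions.

I recommended repeating with one preparation. He should add 37°C PBS containing 4% paraformaldehyde and 0.2% glutaraldehyde, leave it for 20 minutes at room temperature, rinse twice, and quench for 20 minutes in 50 mM ammonium chloride. Following a cold wash (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2), staining takes 45–60 minutes on ice in the same buffer with 0.5% saponin, 5% BSA and 500 nM probe. He should wash three times cold, post-fix with 2% paraformaldehyde for 10 minutes on ice and 10 off, then quench, rinse and mount.

With all three compartments marked, each cell yields its own Golgi-to-surface ratio of background-subtracted means. That relative index has little quantitative validation, so he should verify that 30 minutes with 100 nM GSK-A1 increases it and the same exposure to PI4KIIIβ-IN-10 decreases it.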